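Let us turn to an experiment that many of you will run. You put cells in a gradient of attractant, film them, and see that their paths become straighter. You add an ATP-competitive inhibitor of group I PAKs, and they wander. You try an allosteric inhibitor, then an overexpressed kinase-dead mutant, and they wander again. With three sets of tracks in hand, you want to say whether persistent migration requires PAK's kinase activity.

A quick yes could mistake something PAK has started doing for something it has stopped doing. All three treatments leave inactive PAK in the cell, still able to bind Rac and other partners. In fibroblasts it seems to pile up as a scaffold and drive excess PI3K signalling, which may drown out the gradient. Your reagents could all agree because they share that on-target effect. Fast onset or a lower dose won't rule it out.

Now, the scaffold is still a model, and laboratories get different results. In some cancer lines these drugs actually lower phospho-AKT. So begin with your own cells. At your assay's dose and timing, compare inhibitor with vehicle. Measure phospho-AKT over total AKT, measure spreading, and score cortactin rings in at least a hundred cells per replicate. Carry on even if phospho-AKT falls, because a blot can miss local patches of PIP3.

Next comes the experiment that matters most. Set up vehicle, PAK inhibitor, PI3K inhibitor and both. Start with ten micromolar LY294002, add the drugs an hour before filming, and run everything with and without the gradient. Persistence is net displacement over path length, for equal durations. The gradient response is persistence with the gradient minus persistence without it.

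Does that response survive PI3K inhibition alone? If it doesn't, this test cannot answer your question. If it does, confirm that the combination quiets any excess signalling and that PAK remains inhibited, adjusting doses as needed. Then compare the PAK inhibitor's effect with and without LY294002.

Rescue means cells can respond without PAK catalysis when PI3K is inhibited. Partial rescue suggests PI3K explains some of the defect. A remaining defect supports a direct requirement, without proving it. Remember that LY294002 is imperfectly selective, and assess speed and alignment separately.

Finally, if you can, deplete PAK1 and PAK2. An effect of inactive PAK should be absent with depletion alone, and depletion should blunt the drug.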